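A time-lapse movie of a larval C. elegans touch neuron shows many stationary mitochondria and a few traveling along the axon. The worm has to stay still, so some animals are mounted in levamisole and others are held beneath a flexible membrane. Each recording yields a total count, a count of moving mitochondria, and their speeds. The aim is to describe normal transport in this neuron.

Most people would first average all the recordings. Consider what that average contains.

Each animal's moving fraction is f = movers / total. Call its drug-free expectation b. Levamisole at 3 mM raises this to roughly 2b. If a share p of the animals received it, the pooled mean is approximately

(1 − p)b + 2pb = b(1 + p).

Anterograde speed instead falls by about a quarter from its drug-free value v, giving a pooled per-animal mean near v(1 − p/4). Both averages depend on the mounting choices, and they err in opposite directions. No single correction repairs both, so report each measure separately and take baselines from untreated animals.

To isolate the cause, change one thing at a time. Record stage-matched worms with membrane only, drug only, and both, fixing pressure, region, duration, and scoring threshold. Compare f by analysis of variance with corrected pairwise tests. A drug effect makes the combined group track drug only, whereas a mounting effect makes it track membrane only.

The factors above have limited support, confined to L4 posterior touch neurons, so use these groups to estimate yours.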